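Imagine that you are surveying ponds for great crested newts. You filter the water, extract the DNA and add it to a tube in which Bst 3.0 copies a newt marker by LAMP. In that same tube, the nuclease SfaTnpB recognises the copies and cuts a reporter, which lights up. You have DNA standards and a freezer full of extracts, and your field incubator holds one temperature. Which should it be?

Most people would try 50–65 °C and pick the heaviest ladder, which rewards copying at the expense of detection. Remember that an activated nuclease keeps cutting. Even product invisible on a gel can light the tube, so the optimum can sit below both LAMP's familiar range and the nuclease's own heat limit. Instead, scan the whole mixture across 42–54 °C and read reporter against blanks. Thin out primers and polymerase if they interfere, then repeat with scarce template. Expect around 46–48 °C, a lightly tested figure that your own standards must confirm.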